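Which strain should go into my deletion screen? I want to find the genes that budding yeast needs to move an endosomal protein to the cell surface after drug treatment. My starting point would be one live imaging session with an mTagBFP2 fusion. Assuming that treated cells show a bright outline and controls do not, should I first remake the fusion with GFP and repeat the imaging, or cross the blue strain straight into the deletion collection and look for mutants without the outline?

Remake it first, because there may be no movement to screen for. Many mTagBFP2 organelle fusions can outline live yeast in some experiments and not others, so your hits could be mutants imaged when the outline happened to be absent. This probably comes from the tag, but check for blue background by imaging the identically treated untagged parent while outlines are visible. Change only the fluorescent protein, then compare both fusions, with and without drug, on several days. Start the screen, using GFP, only if the drug reproducibly increases that fusion's surface signal.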